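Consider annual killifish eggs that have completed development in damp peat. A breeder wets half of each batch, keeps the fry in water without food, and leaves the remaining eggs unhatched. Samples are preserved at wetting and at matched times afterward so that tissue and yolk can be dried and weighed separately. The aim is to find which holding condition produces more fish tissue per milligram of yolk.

Let Y be the dry yolk lost and T the dry tissue built from it. True efficiency is T/Y, which is what the unhatched fish provide.

Fry, however, can swallow microbes and peat particles even when no food is offered. Let D be tissue built from that material and U the undigested matter weighed with the body. Their measured gain is G = T + D + U.

Define f = (D + U)/G. Then T = G(1 − f), so apparent efficiency is G/Y = (T/Y)/(1 − f). If f were one third, the estimate would be 50% too high.

Weighing cannot reveal f, and clearing the gut removes U but leaves D. We therefore need samples in which both are zero. To find them, examine both groups microscopically before drying, scoring yolk, foreign contents and feces separately. Begin early, because guts can fill within two days. Compute G/Y per batch and condition only for times preceding ingestion. An advantage arising later could reflect yolk use, feeding or both.

The algebra is general, but the supporting observations are few, concern frogs and give no value for f. Inspection shows whether these fry ingest anything.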